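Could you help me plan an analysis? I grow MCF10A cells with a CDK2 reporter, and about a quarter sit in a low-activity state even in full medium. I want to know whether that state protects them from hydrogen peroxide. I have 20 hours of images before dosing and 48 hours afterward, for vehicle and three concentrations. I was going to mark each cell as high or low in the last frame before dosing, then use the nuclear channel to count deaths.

Keep measuring the reporter after dosing. Peroxide may send many of your high cells into quiescence, and their improved survival would then be credited to the cycling group. Your comparison could come out flat despite strong protection.

First, follow every cell present at dosing through all its descendants. Call the lineage already quiescent if it starts low, converting if it goes low later, and persistent if it remains active. For conversion, try daughters staying at or below a cytoplasmic-to-nuclear ratio of 0.5 from three hours after anaphase, or a fall below 0.6 without mitosis. Tune these cutoffs on vehicle traces, and ignore drops just before death.

Next, plot three survival curves per concentration, with the class proportions and your original comparison alongside. Because converting requires staying alive, repeat this among cells living at a fixed time after most conversions, counting only subsequent deaths.

Then run p21 knockouts, which lack spontaneous quiescence, with peroxide and vehicle. A larger survival deficit under peroxide would support protection, although p21's other roles prevent proof.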